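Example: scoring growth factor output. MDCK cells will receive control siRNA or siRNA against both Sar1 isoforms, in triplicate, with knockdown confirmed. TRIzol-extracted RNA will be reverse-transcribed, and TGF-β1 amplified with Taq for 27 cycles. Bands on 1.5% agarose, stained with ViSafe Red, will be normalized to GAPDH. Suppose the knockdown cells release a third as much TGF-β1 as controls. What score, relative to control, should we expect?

I'll imagine that knockdown is confirmed, GAPDH is even and the triplicates agree, yet the score misreports output. Which step could all those checks miss? Sar1 initiates COPII coat assembly, which carries cargo out of the endoplasmic reticulum. TGF-β1 has a signal peptide and takes that route, so depleting both isoforms should hold up its precursor after it has been transcribed and translated. The TRIzol extract reports on RNA, upstream of the block, and nothing in the plan measures what reaches the medium.

For the band to track release, the transcript would have to fall by about two thirds as well. Could feedback do that? TGF-β1 can stimulate its own transcription, so reduced secretion might lower the message somewhat. However, much of the released protein is latent, and stress from retained cargo could push expression the other way. I see no reason for these indirect effects to reproduce the secretion defect. The mismatch is the expected consequence of this particular knockdown.

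I also wonder about the endpoint PCR. At 27 cycles, an abundant transcript such as GAPDH may be near plateau, hiding differences in input. A cDNA dilution series would check that, but it is secondary, because even perfect quantitative PCR would measure the wrong stage.

I would expect a score of roughly 1 relative to control, perhaps shifted by stress, rather than 0.33. Read as output, it would hide a real threefold reduction. To measure that reduction, I would collect conditioned medium over a fixed interval, acid-activate the latent TGF-β1 and use an ELISA that recognizes the canine protein, subtracting a medium-only blank and normalizing to viable cell number. A lysate blot for retained precursor would help locate the block, and the RT-PCR would remain useful for showing whether reduced expression contributes.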